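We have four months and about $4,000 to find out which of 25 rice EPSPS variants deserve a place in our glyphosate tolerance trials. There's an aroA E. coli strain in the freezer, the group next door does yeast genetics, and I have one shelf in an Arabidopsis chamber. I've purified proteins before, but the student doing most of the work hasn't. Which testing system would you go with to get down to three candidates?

I'd use the aroA E. coli strain, then run enzyme assays on the best five or six. Complementation is cheap, easy for a student to learn, and tests whether each variant both works and tolerates glyphosate.

- In month one, confirm that the strain grows on M9 glucose only with aromatic supplements. Clone the variants without the chloroplast transit peptide into one His-tagged vector with modest expression, avoiding T7 promoters unless the strain has the polymerase. Include empty vector, wild-type rice EPSPS and a tolerant control such as CP4.

- In month two, measure growth in 96-well plates of M9, starting with 0, 0.5, 2, 10 and 50 mM glyphosate and three independent transformants each. Wash the inocula, omit casamino acids and use neutralized glyphosate rather than a formulated herbicide. If everything survives, lower expression.

- In month three, purify the leaders and wild type on nickel resin, doing the first prep alongside the student. Use a malachite green assay in phosphate-free buffers to measure turnover, Km for PEP and glyphosate IC50.

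- Keep month four for repeats, and choose three that combine tolerance with good catalytic efficiency. Resistance often costs PEP affinity, which bacterial overexpression can hide.

I'd allow roughly $1,500 for mutagenesis, cloning and sequencing, $400 for growth assays and $1,400 for biochemistry, leaving $700 spare. Price shikimate-3-phosphate now, as it is the expensive reagent. If purification stalls, choose on growth with and without glyphosate, with a western to check that expression is comparable.

Yeast is a reasonable backup if your strain fails, but its EPSPS is part of the multifunctional Aro1 protein, which complicates complementation. Arabidopsis would barely give you T1 results in time, and one shelf won't hold enough independent lines to rank 25 variants. Save it for the final three.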